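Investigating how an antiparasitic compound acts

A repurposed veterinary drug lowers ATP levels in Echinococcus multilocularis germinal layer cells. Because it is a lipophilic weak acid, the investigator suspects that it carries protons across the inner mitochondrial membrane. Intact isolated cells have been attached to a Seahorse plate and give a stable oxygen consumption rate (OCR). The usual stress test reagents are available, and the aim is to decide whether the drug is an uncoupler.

Establish whether rotenone plus antimycin A lower OCR before subtracting anything as non-mitochondrial. Compare them with vehicle, and confirm that the stocks work on mammalian cells. Germinal layer cells can be unresponsive to this pair while remaining responsive to uncouplers, so subtraction can erase real respiration and destabilize ratios. Only one laboratory has reported this behaviour, and a clear inhibited plateau would still justify the conventional correction.

If the trace is flat, leave out the pair and the correction. After baseline and 1.5 µM oligomycin, deliver the drug, FCCP or matched DMSO to separate wells, having titrated the drug and FCCP individually. Score each well across this injection:

Relative increase = (OCR after − OCR before) / OCR before.

The starting rate must lie well above cell-free background. Repeat the comparison in at least three independent experiments.

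Finally, treat cells for one hour, stain with 0.1 µM TMRE for 30 minutes, wash, and measure fluorescence per aggregate area. Reduced fluorescence indicates depolarization and, combined with increased OCR, supports uncoupling.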